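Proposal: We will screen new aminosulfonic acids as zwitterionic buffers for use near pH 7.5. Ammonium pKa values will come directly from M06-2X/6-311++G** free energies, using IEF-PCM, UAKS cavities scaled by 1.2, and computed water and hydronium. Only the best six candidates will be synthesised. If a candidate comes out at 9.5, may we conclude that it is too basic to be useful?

Review: This decision sets a raw calculated number against a fixed cutoff, and the number comes from confining diffuse charge within a surface. Wherever two states extend beyond such a surface by different amounts, their energy gap can acquire a consistent error. A ranking may survive that, while a pass mark may not.

Your zwitterions and anions resemble those of amino acids, whose pKa values this setup can overestimate by about two units, probably through its treatment of density outside the cavity. I can only suspect the same for aminosulfonic acids. If it holds, though, a computed 9.5 could belong to an ideal buffer, and you would discard it.

For unfitted amino acid values, the better choice is D-PCM with explicit escaped-charge compensation. It takes about 0.5–1 unit off the root-mean-square error, provided the compensation is on. Please test whether that carries over. Run taurine, MES and MOPS, whose values are known, with your settings and again in Gaussian 09 with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Hold the basis fixed, and recompute water and hydronium for each variant. If my suspicion is right, the IEF-PCM errors should be mostly positive and should shrink with compensated D-PCM. Adopt whichever does better, and reject only candidates that miss the target by more than its remaining error.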